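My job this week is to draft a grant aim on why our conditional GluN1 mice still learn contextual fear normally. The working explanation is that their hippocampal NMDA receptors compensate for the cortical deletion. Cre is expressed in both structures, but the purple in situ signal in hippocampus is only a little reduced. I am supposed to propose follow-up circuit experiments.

My premise needs testing first. A nonlinear stain can look nearly normal while perhaps half the neurons have lost NMDA currents, and normal freezing might need only the remainder. I'll begin the aim by scoring CA1 cells individually across several mutants and floxed controls. In magnesium-free solution with glycine and GABA blockers, positive cells keep slow, D-AP5-sensitive events under NBQX, whereas negative cells lose all their events. The negative fraction will tell me whether we are explaining learning by a largely intact hippocampus or by a mosaic one.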